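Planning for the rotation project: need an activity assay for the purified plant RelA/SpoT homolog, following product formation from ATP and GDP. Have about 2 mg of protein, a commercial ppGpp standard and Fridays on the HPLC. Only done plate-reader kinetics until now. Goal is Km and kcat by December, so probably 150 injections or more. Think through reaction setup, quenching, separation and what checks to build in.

I'll run stopped assays and measure ppGpp by anion exchange at 254 nm. Starting conditions are 50 mM HEPES pH 7.5, 100 mM NaCl, 1 mM DTT, 5 mM ATP and 15 mM MgCl2 at 25 °C. The first Friday goes on separating standards and trying 20–500 nM enzyme, adding calcium if it's an EF-hand CRSH. Protein is ample, so I'll freeze single-use aliquots.

For kinetics, I'll use eight GDP concentrations spanning 0.2–5 times the pilot Km, with three time points below 10% conversion. Duplicates make 48 injections, and repeating for ATP at saturating GDP plus controls brings me near 150. At 25 minutes each, that's about eight Fridays, so overnight runs would help.

I'll quench with EDTA at twice the magnesium, spin-filter out the protein and freeze, checking that a quenched sample stays unchanged. A strong anion exchange column (5 µm, 150 × 4.6 mm) should elute ppGpp after ATP in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile at 1.5 mL/min. I'll use a phosphate gradient if AMP and substrates overlap. C18 with tetrabutylammonium is my fallback, though ppGpp can tail or split and read low, probably from metal buildup. There I'd wash with 50 mM EDTA, pH 8.0 (column permitting), initially every 20–25 injections, between aqueous rinses.

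Checks are no-enzyme, no-GDP and zero-time samples, rate proportional to enzyme, and a UV-quantified ppGpp curve each Friday, repeating one standard every ten injections to track shape and retention. AMP should match ppGpp, and an excess suggests hydrolase or contaminating activity, which I can test with ppGpp alone. I'll fit rates by nonlinear regression and report kcat as apparent, since the active fraction is unknown.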